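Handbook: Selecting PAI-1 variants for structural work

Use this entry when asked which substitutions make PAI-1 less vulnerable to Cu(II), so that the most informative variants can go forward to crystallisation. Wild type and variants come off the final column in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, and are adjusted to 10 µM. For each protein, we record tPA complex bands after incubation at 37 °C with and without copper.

A quick comparison in column buffer could label every variant resistant, because 250 mM ammonium sulfate shields even wild type. Its 30-minute midpoint exceeds 1000 µM copper there, against roughly 150 µM at 100 mM salt.

1. Keep stocks cold in column buffer to delay latency.
2. At time zero, dilute 2 volumes of protein with 3 volumes of 17 mM MOPS containing copper, preadjusted to pH 7.4 at 37 °C. The resulting 100 mM salt lets differences show, and it must be identical for all variants.
3. Titrate wild type with zero and 5–1000 µM copper for 30 minutes at both salt levels, since the guide values and recovery after dilution need checking. Choose a dose giving clear loss in low salt.
4. Follow each variant over time with and without that dose, adding equimolar tPA to each sample and quantifying complex on non-reducing gels. Time courses are needed because substitutions can alter baseline stability.
5. Convert each half-life to a rate, k = ln 2 / half-life. Subtract the copper-free rate, and advance variants whose copper-dependent increase is well below that of wild type.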